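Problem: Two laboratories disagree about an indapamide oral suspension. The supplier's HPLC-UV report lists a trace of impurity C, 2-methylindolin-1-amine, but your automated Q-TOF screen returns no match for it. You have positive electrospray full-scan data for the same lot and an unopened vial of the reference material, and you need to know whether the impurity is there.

Screening software normally searches for [M+H]⁺, here 149.1073, which can be faint because this amine readily sheds two hydrogens. Search again for [M+H−2H]⁺ at 147.0917, within 0.003 Da, and treat any 149.1073 signal as corroboration only. Dissolve and inject the reference material promptly, both to verify this thinly documented behaviour on your system and to obtain a retention time. Accept only a hit eluting at that time. Accurate mass alone cannot distinguish the lighter ion from protonated 2-methylindol-1-amine, which oxidation in the bottle could produce.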